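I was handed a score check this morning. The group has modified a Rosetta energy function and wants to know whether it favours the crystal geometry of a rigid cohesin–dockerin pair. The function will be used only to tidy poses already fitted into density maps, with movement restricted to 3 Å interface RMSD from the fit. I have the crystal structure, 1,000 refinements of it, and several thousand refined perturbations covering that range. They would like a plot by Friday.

Do I need a wider search? I would if this function had to choose among binding sites, since random starts can miss deeper, distant funnels and produce a false pass. I would then generate competitors by replica exchange. But these poses stay within 3 Å of the fit, so distant basins never compete, and my perturbations cover the relevant range. I will confirm that both sets were refined identically, plot interface energy against interface RMSD, and see whether the minimum lies at the crystal geometry. My conclusion will cover local refinement only.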